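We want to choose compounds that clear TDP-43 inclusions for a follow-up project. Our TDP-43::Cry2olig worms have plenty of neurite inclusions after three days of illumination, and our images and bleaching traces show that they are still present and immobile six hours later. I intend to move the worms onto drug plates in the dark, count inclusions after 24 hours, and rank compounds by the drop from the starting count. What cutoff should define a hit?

Hold off on a cutoff, because even inactive compounds could pass. These inclusions can be immobile at six hours yet dissolve unaided around twelve, eventually leaving mainly nuclear signal. Reports vary between labs, so first count them in separate vehicle-treated cohorts after 0, 1, 6, 12, 16 and 24 dark hours. Subtract the counts in age-matched unilluminated worms and divide by the corrected starting count. Choose an endpoint where that fraction remains near one, then rank each compound against vehicle animals scored at the same time.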